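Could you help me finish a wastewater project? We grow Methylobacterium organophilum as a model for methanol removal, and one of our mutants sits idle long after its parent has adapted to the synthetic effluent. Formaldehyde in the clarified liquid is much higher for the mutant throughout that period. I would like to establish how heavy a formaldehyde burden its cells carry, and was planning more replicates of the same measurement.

Spend those replicates on the cells too. An idle mutant can shed plenty of formaldehyde while carrying a normal burden and staying alive.

Inoculate both strains around OD600 0.2 so that pellets are large enough. Throughout the delay, harvest 5 mL every two to three hours, remove all liquid, bead-beat, and run Purpald assays on clarified extracts. The burden is extract concentration times resuspension volume, divided by total cell volume. Plate in parallel, because toxicity becomes plausible when internal excess accompanies falling counts. This reasoning comes from M. extorquens, so let your parent strain define normal.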